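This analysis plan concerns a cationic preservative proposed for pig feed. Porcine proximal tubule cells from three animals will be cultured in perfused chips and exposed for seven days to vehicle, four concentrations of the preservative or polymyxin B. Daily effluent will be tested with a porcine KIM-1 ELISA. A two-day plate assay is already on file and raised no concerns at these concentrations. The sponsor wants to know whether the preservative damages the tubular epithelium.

The primary endpoint will be cell death in the chips, with KIM-1 as a secondary endpoint. KIM-1 release depends on expression and regulated shedding, and it can remain at baseline at ten times a concentration that kills cells, even when polymyxin B raises it. The evidence is sparse and drawn from human cells, so we will compare both readouts within each pig chip. The plate assay cannot settle the question, because longer exposure under flow can injure cells at concentrations that look harmless in plates.

1. On day seven, chips at every dose and in both control groups will receive 2 μM calcein AM, 4 μM ethidium homodimer-1 and 50 μM Hoechst 33342 at 5 μL/min for 20 minutes, followed by 10 minutes at 37 °C.

2. We will count at least three random regions per tubule and calculate percent viability as 100 × (nuclei − dead cells) / nuclei. Each chip will contribute one value, and doses will be compared with vehicle within each animal. Variability between pilot chips will determine group sizes.

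3. Parent compound and metabolites will be measured by LC–MS/MS in inlet medium, effluent and cell lysates. Lipophilic cations bind plastic and accumulate in cells, so their absence from effluent is ambiguous. Metabolites will demonstrate uptake, and a cell-free chip will estimate losses to the device.

4. RNA from parallel chips will be sequenced for sublethal effects. Altered pathways will be tested with matching functional assays, such as adhesion or cell cycle measurements. Any confirmation in monolayers will be labeled indirect.

5. Increased death will be reported as injury regardless of KIM-1. We will report no detectable injury only if KIM-1 and the direct measures are negative and exposure is confirmed. If KIM-1 is flat and those checks are incomplete, injury will remain undetermined. Damage in chips would not by itself establish harm in pigs.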